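When a negative control nudges a measurement in the same direction as the things being tested, real effects vanish in the comparison.

Researchers who study RNA splicing meet this when asking whether short inserted sequences discourage cutting at a particular site. Their published "neutral" insert can contain an overlooked signal that does exactly that. Beside it, true suppressors seem idle, and idle sequences seem to encourage cutting. The zero of the scale has moved.

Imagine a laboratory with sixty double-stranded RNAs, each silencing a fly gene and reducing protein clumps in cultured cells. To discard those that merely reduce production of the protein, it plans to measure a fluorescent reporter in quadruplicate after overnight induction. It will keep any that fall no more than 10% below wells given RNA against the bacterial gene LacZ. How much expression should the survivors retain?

The natural answer is at least 90%, but that means 90% of the LacZ wells. Like the neutral insert, this RNA is a real sequence that the cell may respond to. It can reduce reporter expression, possibly because a short stretch matches one fly gene. If it left 80% of normal output, survivors could retain just 72%, and be celebrated for preventing clumps when they only supply less protein. Evidence on how often this happens is scant, and close replicates cannot expose it.

The laboratory therefore cannot know until it tests the control. Each plate should include untreated cells and a second, unrelated RNA, all induced alike, with brightness measured per cell in independent experiments. If LacZ alone is dim, it should be replaced, and the survivors retested for both expression and clumping against a validated control.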